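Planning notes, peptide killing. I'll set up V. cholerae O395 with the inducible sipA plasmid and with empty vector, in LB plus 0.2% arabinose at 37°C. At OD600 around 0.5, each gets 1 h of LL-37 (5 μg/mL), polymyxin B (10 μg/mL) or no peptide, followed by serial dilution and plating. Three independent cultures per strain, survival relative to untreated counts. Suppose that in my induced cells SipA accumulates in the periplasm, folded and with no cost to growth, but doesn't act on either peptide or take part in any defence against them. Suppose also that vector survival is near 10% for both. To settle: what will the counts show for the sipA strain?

The sipA strain should show about 10% survival with both LL-37 and polymyxin B, matching the vector within plating scatter. Untreated counts should be similar too, with treated counts about one log lower in each strain.

Both strains get the same arabinose and are challenged at the same density, and SipA costs no growth, so they should meet the peptides in much the same state.

Could simply filling the periplasm with protein protect them? It would have to trigger a protective envelope stress response or soak up peptide. Folded protein that leaves growth untouched gives little reason to expect stress, and I've supposed that SipA feeds into no defence. Soaking up fails on amounts as well. Roughly 100,000 copies per cell at a few hundred million cells per mL is only about 0.05 μM protein, against about 1 μM LL-37 and 8 μM polymyxin B.

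I'll run it as planned and expect a sipA-to-vector survival ratio near 1 for each peptide across the three cultures.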